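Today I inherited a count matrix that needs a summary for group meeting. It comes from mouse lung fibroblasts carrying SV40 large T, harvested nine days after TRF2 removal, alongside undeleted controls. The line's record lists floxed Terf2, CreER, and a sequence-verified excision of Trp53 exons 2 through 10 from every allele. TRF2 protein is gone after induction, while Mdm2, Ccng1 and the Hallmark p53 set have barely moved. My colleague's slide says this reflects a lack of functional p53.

I would question that slide if large T were its only basis, because fibroblasts that keep the p53 gene can still switch on its targets under prolonged telomere damage, even with large T present. This line has lost nearly the whole Trp53 coding region on every allele, though. No amount of damage signaling can activate a protein that the cells cannot make. The flat target set is what I should expect, so I will keep my colleague's explanation, put the genotype beside it, and move on to summarizing the genes that did change.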